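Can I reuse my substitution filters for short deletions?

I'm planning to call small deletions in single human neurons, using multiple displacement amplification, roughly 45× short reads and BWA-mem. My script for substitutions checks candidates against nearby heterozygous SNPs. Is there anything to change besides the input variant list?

Yes, if the script demands perfect linkage. That works for substitutions but throws away roughly 30% of real, phaseable germline deletions (the somatic loss is an open question). Accept one reference-looking read on the deletion's haplotype, with no deletion reads on the other, and you miss about half as many. You also get more false positives, so set minimum support cell by cell for an estimated false discovery rate under 10%. Run known germline deletions through both settings in a few of your cells. Stay strict if little is lost, and switch, with that control, if recovery improves substantially.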